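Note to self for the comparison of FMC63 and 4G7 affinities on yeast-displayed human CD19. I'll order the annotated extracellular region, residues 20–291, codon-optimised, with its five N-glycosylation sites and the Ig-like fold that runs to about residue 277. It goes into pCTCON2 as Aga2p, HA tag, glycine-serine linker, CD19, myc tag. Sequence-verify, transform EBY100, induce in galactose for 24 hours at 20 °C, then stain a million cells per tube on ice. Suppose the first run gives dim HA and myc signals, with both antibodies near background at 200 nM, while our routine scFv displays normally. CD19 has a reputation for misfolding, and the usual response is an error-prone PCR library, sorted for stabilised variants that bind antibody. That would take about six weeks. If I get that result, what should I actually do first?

Your normal scFv argues against bad cells, medium or induction, and sequencing excludes a frameshift. Weak binding is an unlikely explanation, since 200 nM is well above the low nanomolar affinities typical of such antibodies. Nor are you depleting antibody: an assumed 100 µL holds about 10¹³ molecules, against 5 × 10¹⁰ sites on a million well-displaying cells.

Yeast glycans might mask the epitopes, but would hardly dim both tags. Simple clipping within CD19 should spare the upstream HA. Losing both suggests that little of the fusion reaches the surface. Misfolding could do that, but so could an exposed sticky segment attached to a sound domain.

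Now look at your boundaries. The fold ends near 277, yet you are ordering through 291, because the annotation runs up to the membrane. Those extra 14 residues are rich in tryptophan and leucine, and normally lie beside the bilayer. Stranded in front of a myc tag, they could promote aggregation or retention in the ER. They are only 5% of the insert, but one hydrophobic patch can be enough, and your first run would not exclude it. Both antibodies recognise the folded domain, so trimming should preserve their epitopes.

A deletion takes perhaps a week against six for the library, so it pays if its chance of working exceeds about one in six. I think it clears that, although the fold itself may still fail in yeast. A library also risks changing the very affinities you want to compare, especially when sorted with one of these antibodies.

I'm fairly confident of the order, if not of a rescue. First make CD19 20–277 in the same vector and stain it beside 20–291 for both tags and both antibodies. Start the library, from the shorter construct, only if binding stays near background.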